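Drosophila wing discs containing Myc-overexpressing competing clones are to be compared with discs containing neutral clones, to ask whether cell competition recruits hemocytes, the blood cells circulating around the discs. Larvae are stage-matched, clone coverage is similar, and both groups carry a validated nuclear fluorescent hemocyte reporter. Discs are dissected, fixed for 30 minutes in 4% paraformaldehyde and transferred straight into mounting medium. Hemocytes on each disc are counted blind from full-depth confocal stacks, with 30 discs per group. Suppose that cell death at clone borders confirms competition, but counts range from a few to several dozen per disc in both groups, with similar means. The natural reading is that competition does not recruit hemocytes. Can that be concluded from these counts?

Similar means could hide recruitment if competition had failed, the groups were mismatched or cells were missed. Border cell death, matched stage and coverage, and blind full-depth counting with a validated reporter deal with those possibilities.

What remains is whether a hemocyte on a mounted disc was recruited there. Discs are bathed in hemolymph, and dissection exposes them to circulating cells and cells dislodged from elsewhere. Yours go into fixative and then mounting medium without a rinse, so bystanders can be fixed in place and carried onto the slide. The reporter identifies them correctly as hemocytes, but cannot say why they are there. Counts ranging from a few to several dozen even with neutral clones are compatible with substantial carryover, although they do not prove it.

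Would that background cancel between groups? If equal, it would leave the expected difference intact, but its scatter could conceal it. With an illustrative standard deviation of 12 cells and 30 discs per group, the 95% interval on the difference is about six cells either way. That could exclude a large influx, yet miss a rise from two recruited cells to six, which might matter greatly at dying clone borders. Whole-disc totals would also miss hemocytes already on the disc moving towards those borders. Position alone may not rescue these stacks, however, because a recruit need not sit at a border and a bystander can land on one. The useful question is whether the two differ in how easily they detach. Your direct transfer never tests that, since it keeps weakly and firmly bound cells alike.

Whether washing separates them, and how much it takes, cannot be worked out from the design and has been found only by experiment, with little evidence so far. A few gentle washes tend to leave controls with few hemocytes and competing discs with more, possibly because recruits spread and adhere, while vigorous washing can erase the difference. Results vary between laboratories, so treat both the explanation and the remedy as things to verify.

You therefore cannot yet conclude that competition does not recruit hemocytes. Fix as before, then sample both groups across zero to five 10-minute washes in PBS with 0.1% Tween-20 on a gentle rotator, expecting the useful range to be around three or four. Include a condition known to recruit, such as wounded discs, to reveal overwashing. Choose the wash number at which neutral counts settle low while that control retains cells, and use it unchanged on independent discs. An excess remaining on competing discs would support recruitment.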